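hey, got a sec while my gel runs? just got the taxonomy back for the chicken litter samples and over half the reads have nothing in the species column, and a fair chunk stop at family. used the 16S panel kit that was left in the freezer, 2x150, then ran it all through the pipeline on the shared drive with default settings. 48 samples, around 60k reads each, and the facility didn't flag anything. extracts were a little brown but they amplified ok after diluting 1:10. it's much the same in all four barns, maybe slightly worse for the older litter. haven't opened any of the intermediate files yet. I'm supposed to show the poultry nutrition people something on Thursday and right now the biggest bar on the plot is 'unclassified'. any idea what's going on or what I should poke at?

My bet is that the pipeline doesn't match the kit. Panels often amplify several 16S regions, while shared pipelines tend to assume V4 or V3–V4. Blank species are normal with short reads, but lots stopping at family deserves a look.

Get the kit name, then check the pipeline config and read counts at each step. If the classifier was trained on one region, use the vendor's workflow, or split reads by primer with Cutadapt, trim the primers and classify against full-length SILVA. If counts collapse at merging, the amplicons are probably too long for 2x150, so use forward reads alone. If both look fine, suspect reference gaps, which would fit older litter being worse. Inhibition is unlikely, since dilution worked.

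The quickest test is to BLAST the 20 most abundant poorly assigned sequences. Strong hits to one genus implicate the pipeline, ties across genera mean limited resolution, and only weak or uncultured hits suggest reference gaps.

For Thursday, plot families by barn and litter age, labelling anything unresolved with its deepest known rank. If time's tight, rerun just the forward reads from the best-covered region. Check the plotting script too, as it may be lumping every blank species into that one big bar.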